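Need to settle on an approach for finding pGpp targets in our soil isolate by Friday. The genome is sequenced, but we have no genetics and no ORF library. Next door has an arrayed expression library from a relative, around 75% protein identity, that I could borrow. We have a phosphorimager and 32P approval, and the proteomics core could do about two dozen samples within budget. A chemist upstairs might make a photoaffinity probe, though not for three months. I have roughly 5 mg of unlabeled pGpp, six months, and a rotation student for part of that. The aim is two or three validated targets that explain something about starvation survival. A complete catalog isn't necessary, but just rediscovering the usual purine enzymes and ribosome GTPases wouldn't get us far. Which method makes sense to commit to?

I'd commit to thermal shift proteomics in its pooled format (PISA), using lysate from your starved isolate. It needs no probe or genetics and can find targets the relative's library lacks.

Desalt the lysate, supply 5 mM magnesium, and compare buffer, 50 and 500 µM pGpp, 500 µM GTP and 500 µM ppGpp in quadruplicate. Incubate briefly to limit hydrolysis, heat aliquots across roughly 45 to 65 °C, and pool the soluble fractions. That takes about 1 mg of pGpp and leaves four samples for a pilot, with purine enzymes as positive controls.

Have the student express ten pGpp-selective hits, confirm binding by DRaCALA with 32P-pGpp, and test effects on activity. Proving a survival role will probably require a tractable relative.

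Some binders won't shift, so screen the borrowed library by DRaCALA if nothing new emerges by month two. Run it all with and without 100 µM unlabeled GTP and keep hits from either pass, since suppressing general GTP binders may uncover selective ones. The benefit for pGpp is uncertain, so pilot on controls first.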